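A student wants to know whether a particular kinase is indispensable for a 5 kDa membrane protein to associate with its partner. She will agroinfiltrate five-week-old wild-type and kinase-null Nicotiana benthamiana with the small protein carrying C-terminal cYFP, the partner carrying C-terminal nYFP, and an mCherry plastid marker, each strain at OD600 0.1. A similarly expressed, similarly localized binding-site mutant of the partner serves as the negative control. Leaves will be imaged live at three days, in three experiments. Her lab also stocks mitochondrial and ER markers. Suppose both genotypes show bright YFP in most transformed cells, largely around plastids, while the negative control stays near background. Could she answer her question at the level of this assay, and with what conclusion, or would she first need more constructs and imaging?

Indispensable means that association fails without the kinase, so we need to ask whether the signal in the null plants is real association. Split YFP can assemble simply because its halves are crowded into one membrane. To explain this result, though, crowding would have to produce nearly all of the bright signal, and a mutant partner at similar abundance in the same place gives almost none. That control also argues against chlorophyll fluorescence or marker bleed-through, and against the tag, which is larger than the small protein, driving the association alone.

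Could the assay conceal a contribution from the kinase? Yes, because complemented YFP is essentially irreversible, and three days of overexpression could let a much weaker interaction accumulate to similar brightness. We therefore cannot infer equal affinity or rates. But even an association weakened tenfold is still occurring without the kinase. Likewise, if a related kinase substitutes, this one remains dispensable. Residual activity would matter in a silenced plant, but we are given a null, and signal in most transformed cells across three experiments is no rare escape.

What about the location? Fluorescence around plastids could come from the envelope, or from ER or mitochondria lying closer than the typical optical resolution of about 250 nm. The stocked markers might help if she wanted to name the compartment. Yet whichever membrane it proved to be, the proteins would still associate there in the null, so no outcome of that imaging would change her answer.

We can be confident that she can answer her question without more constructs or imaging. She should conclude that the kinase is not indispensable for association of the two proteins, as measured by BiFC on transient expression in N. benthamiana leaves.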